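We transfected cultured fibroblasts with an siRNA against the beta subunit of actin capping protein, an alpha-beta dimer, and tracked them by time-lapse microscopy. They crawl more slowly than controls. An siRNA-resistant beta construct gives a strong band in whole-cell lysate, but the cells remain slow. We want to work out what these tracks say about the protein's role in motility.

A quick verdict of "off-target" would mistake expressed subunit for working dimer.

Let B be the beta supplied, A the alpha available for assembly, and D the dimer. Each dimer needs one of each, so

D ≤ min(A, B).

Knockdown lowers B and hence D. Unpaired alpha may then be degraded, lowering A although its transcript was never targeted. Adding beta raises B, but D still cannot exceed A. When B exceeds A, at least B − A remains unpaired and may aggregate while still appearing on a blot. If A is below what normal crawling requires, specific and off-target effects both predict failed rescue.

To separate them, raise A and B together. Compare control siRNA with knockdown plus vector, beta, alpha, or both, titrating beta with alpha present. Also express alpha and the pair without knockdown. Recovery with only the pair supports specificity.

The bound does not establish that alpha is limiting in your cells. Check whether co-expressing it increases soluble beta.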